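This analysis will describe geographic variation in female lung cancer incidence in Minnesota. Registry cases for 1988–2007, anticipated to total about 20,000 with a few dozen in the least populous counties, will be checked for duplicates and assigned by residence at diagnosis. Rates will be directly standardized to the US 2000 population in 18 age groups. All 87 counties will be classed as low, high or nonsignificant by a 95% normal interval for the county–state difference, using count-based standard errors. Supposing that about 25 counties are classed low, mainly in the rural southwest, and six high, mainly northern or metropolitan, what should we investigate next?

Before looking for causes, I would consider whether the interval method could have produced this map. Count-based standard errors shrink when counts happen to be low, so the normal interval slightly favors low calls in small counties. With 40 cases expected, it flags roughly 29 or fewer as low and 55 or more as high, against about 27 and 54 for an exact Poisson test. Intervals designed for ratios of adjusted rates would therefore move a few borderline counties, but your counts are too large for them to erase a regional cluster. Chance alone would give only about two or three low calls, against your 25.

The comparator also matters, because each county contributes to the state rate. Ignoring that overlap is negligible for small counties and somewhat conservative for the largest. The populous metropolitan area also pulls the state rate toward its own, so many small low counties can balance a few large high ones. The split of 25 to six is therefore unsurprising.

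Case capture might differ too, since southwestern residents often receive care in South Dakota, and missed cases would not cancel against the state rate. However, a county expecting 100 cases needs a deficit of nearly 20% to be flagged. Registries routinely exchange records across state lines and search death certificates, so losses that large across a region are unlikely. Lung cancer mortality by county of residence offers an easy check.

I would treat the broad pattern as real and investigate women's smoking histories next, ideally by county or region and birth cohort, reaching back 20 to 30 years before diagnosis. The likeliest explanation is that fewer women smoked in the farming southwest than in northern and metropolitan communities. Stronger contrasts for small cell and squamous cancers than for adenocarcinoma, along with matching COPD mortality, would support that. Radon and occupational exposures are worth examining for whatever variation remains after accounting for smoking.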